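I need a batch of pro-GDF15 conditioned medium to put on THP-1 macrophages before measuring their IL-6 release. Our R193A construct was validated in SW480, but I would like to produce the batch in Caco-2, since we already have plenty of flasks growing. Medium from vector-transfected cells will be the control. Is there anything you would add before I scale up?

Compare media from Caco-2 expressing C-terminally tagged wild type and R193A first, on one reducing blot probed for the tag. Although R193A shifts SW480 secretion toward precursor, Caco-2 still gives a mature-sized band, so your macrophages could receive both forms. The tag rules out the producers' own GDF15.

If both lanes contain that band, blocking is incomplete. Start by trying a scan of the whole precursor for two arginines separated by two residues, though matches are merely possible backup sites. Scale up precursor-only medium in a host where this blot shows negligible mature protein from the mutant.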